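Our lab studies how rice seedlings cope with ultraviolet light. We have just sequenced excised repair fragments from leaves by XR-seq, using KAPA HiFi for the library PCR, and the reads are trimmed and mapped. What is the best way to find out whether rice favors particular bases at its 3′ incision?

People usually count read ends as cuts, but some ends are made during PCR. Fragments missing the 3′ adapter can be primed internally at adapter-like bases, and trimming those bases leaves a shortened read beside a spurious motif.

For each read length, find how often the three downstream genomic bases, on the read's strand, match your adapter's first three. Compare this with their background frequencies multiplied together. If there is an excess, greatest in short reads, remove matching reads of every length, and matching background sites, before assessing base preferences.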